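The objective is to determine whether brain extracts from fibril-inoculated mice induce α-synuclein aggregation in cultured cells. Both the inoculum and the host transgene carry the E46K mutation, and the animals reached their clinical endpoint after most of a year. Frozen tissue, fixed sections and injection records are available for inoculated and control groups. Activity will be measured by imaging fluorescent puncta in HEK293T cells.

Disease took most of a year to develop, whereas the assay cells double roughly every day. That delay may reflect low titer, but it may also signal a strain too slow to persist in dividing cells. An E46K-only reporter can miss these seeds completely despite matching their sequence.

The primary reporter will therefore be full-length α-synuclein–YFP with E46K for fold compatibility and A53T for faster aggregation. Because this rationale has not been tested directly, E46K alone will run alongside it. Both will be qualified on brain with independently confirmed aggregates, since a response to recombinant fibrils does not guarantee a response to tissue.

The outcome will be total aggregate fluorescence divided by cell count on day four. Baselines vary severalfold among reporters, so each will be referenced to its own control-brain wells.

Negative samples with phosphorylated inclusions or insoluble α-synuclein will be flagged as probable reporter failures. Positive calls require that maximum inoculum carryover, calculated as injected mass × fraction of brain per well ÷ well volume, fall far below the limit established by fibril titration.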